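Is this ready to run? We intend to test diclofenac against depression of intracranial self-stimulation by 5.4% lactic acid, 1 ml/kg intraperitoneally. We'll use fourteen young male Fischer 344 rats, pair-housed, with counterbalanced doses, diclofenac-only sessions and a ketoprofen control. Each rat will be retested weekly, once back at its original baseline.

Motor effects of the drug are the common concern, and your diclofenac-only sessions address them.

A strong challenge given uniformly can overwhelm a more susceptible subgroup and spoil its later tests. With this acid, Fischer females can be as depressed by 1.8% as males are by 5.4%, and on limited evidence may not recover from 5.4% within two weeks. That difference is unexplained and varies between labs, so anyone including females should check it and calibrate each sex.

The problem requires females, though, and your rats are all male. In young males of this strain, 5.4% lowers maximal rate while leaving repeated testing feasible. Go ahead at 5.4% and 1 ml/kg on your planned schedule, and report diclofenac's efficacy as applying to males at that strength.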